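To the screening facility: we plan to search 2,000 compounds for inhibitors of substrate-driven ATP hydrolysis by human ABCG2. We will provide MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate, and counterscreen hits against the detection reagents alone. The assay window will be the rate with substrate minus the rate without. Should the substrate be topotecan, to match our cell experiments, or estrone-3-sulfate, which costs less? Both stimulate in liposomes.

Thank you for including the counterscreen, which answers the standard objection about compounds interfering with detection. That leaves your window, a difference between two rates whose sign you know only from another format.

Adding substrate replaces some empty cycles with loaded ones, so its effect is not an extra activity stacked on a fixed background. In a format that favours rapid empty cycling, the exchange can be a net loss.

Your discs are such a format. With topotecan, expect a negative window. Percent inhibition calculated from it would be inverted, so a strong blocker could score as an activator and be dropped.

Topotecan switches from stimulating ABCG2 in liposomes to slowing it in these nanodiscs, probably because this larger substrate impedes closure. Estrone-3-sulfate keeps stimulating despite the elevated baseline, so we recommend it, at 50 µM with 2 mM ATP and 10 mM MgCl₂ at 37 °C. Don't count on the roughly fourfold rise it gives in liposomes. Please send two independent disc preparations, and we will size the window with drug-free, estrone-3-sulfate and known inhibitor wells before opening the library.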